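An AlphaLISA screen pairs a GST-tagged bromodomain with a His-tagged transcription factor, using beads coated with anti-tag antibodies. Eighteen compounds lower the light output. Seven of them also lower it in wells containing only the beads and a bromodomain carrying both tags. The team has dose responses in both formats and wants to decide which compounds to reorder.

The second format still contains the bromodomain, which the compounds are meant to bind. Consider how its signal arises.

Approximately, net signal S = D × (M + A), where D is detection efficiency, M counts bead pairs bridged by one molecule, and A counts pairs bridged by associated molecules. GST dimerises, so A cannot be assumed to be zero.

Interference lowers D. A true ligand might lower A by altering association, a plausible but unproven route. Either lowers S, so this measurement cannot distinguish them.

Now remove the bromodomain. His-tagged GST, at the same concentration with identical beads and buffer, shares D but offers no target. Titrate the compounds against it and calculate inhibition = 100 × (vehicle − compound) / (vehicle − background).

It follows that all seven stay until this is done. Reject those inhibiting His-GST near their primary potency. Where His-GST stays flat, the effect depends on the bromodomain, though aggregation or denaturation could also explain it. Reorder those compounds and measure binding to GST-free bromodomain by SPR, alongside hits flat in both controls.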